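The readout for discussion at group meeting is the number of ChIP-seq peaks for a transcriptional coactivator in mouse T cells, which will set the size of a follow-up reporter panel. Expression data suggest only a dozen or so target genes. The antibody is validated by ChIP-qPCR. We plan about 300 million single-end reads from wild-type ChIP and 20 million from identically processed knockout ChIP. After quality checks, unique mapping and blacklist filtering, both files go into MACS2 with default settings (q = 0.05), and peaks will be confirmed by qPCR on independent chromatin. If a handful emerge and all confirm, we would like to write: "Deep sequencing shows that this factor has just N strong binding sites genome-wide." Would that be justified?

The proposed sentence makes two claims: that the called sites are real, and that no other strong sites exist. The validated antibody, knockout comparison, blacklist filtering and independent qPCR support the first. The second depends on sensitivity, which confirming called peaks cannot measure. A dozen target genes does not settle it either, since binding need not change expression.

Sensitivity appears to be supplied by the 300 million reads, but the two libraries differ fifteenfold in depth. By default, MACS2 scales the larger sample down to the smaller before testing. The wild-type pileup is therefore evaluated as though it came from about 20 million reads, or fewer after filtering and duplicate removal. The extra reads smooth that pileup, but the Poisson test gives no credit for their precision.

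A rough estimate shows whether this matters. With 200 bp fragments and about two billion mappable bases, 20 million reads give a background coverage of about two. When peaks are rare, a genome-wide q of 0.05 requires a p-value of roughly one in ten million, corresponding to a pileup near 14, or sevenfold enrichment. With 300 million usable reads on both sides, background would be about 30, and a little over twofold enrichment would reach the same threshold.

The shallow knockout adds a further problem. MACS2 takes the highest of several local background estimates, so chance clusters of control reads raise the threshold unevenly. A coactivator binds DNA indirectly and may crosslink inefficiently, so even well-occupied sites could show only fivefold enrichment and be missed. A handful of peaks that all confirm is thus expected both if sites are truly few and if only the tallest of many are detected. The reporter panel could be undersized as a result.

Scaling the knockout upwards would not repair this, because it would magnify sampling noise and invite false peaks. The missing information has to come from more control reads.

The sentence would not be justified under the present design. The knockout should be sequenced to a usable depth comparable to the wild type, after checking that both libraries are complex enough to support it, and peaks should be called before the panel size is fixed. The result can then be reported as "N sites were detected above X-fold enrichment over knockout and confirmed by qPCR."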